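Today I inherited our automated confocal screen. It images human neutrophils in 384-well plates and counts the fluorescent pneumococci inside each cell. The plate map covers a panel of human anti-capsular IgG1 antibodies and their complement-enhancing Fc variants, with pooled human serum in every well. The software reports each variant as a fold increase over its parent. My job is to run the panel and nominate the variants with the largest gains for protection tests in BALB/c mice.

Every well contains human complement, but the winners will have to work with mouse complement. Counting bacteria by microscope doesn't remove that mismatch. A parent that looks dead on these plates could be active in mouse serum and protect mice, so my largest gains might be modest in animals.

I'll split the map between 2.5% BALB/c serum and 2.5% human serum depleted of IgG and IgM. The human neutrophils can stay, and I'll raise the mouse serum only if the positive control hardly clears background. Each half needs no antibody, irrelevant IgG1, and every candidate in heated serum (56°C, 30 minutes).

After checking equal binding, I'll titrate twofold from 8 µg/mL and export raw counts, because the fold-over-parent output hides any change in the parent. Within each serum, the advantage is parent concentration over variant concentration at equal uptake, or a lower bound if they never match. I'll nominate from the mouse curves, preferring variants active in both sera.

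Support for this species effect is slim, so I'll ask for parent groups at equal and roughly triple doses to check it in mice.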